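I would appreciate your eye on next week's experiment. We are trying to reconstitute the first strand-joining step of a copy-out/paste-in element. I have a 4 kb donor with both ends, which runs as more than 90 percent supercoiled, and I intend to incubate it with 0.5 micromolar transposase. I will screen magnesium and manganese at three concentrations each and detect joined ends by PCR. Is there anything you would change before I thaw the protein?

The usual approach is to start with good supercoiled plasmid and tune the buffer, since supercoiling promotes end pairing by several transposases. Its flaw is that this very substrate can prevent detectable joining by a copy-out/paste-in enzyme. All six metal conditions could fail for the same reason. Even a liking for supercoiled targets would be no reassurance, because integration and end joining can have opposite preferences.

Postpone the screen and pick one magnesium condition. Digest some donor with an enzyme that cuts once in the backbone and spares the ends and adjacent DNA. Purify it, and only then add your 0.5 micromolar transposase. Treat this as the main experiment and your uncut stock, in equal amount, as the comparison. Add no-protein and single-end linear controls, and collect a time course. Cut the supercoiled samples after quenching so that amplification is comparable. Your outward-facing primers should give the two primer-to-end distances plus a few spacer bases, which you should verify by cloning and sequencing.

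This behavior is documented for only one enzyme, so let your comparison decide which donor goes into the metal screen.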